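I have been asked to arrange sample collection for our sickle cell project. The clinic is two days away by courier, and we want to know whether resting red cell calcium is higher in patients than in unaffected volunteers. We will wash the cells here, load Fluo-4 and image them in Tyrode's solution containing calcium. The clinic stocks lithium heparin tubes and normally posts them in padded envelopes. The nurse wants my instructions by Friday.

What I need is cells that still keep calcium out when they reach my buffer. Two warm days in heparin would leave them starved and leaky, inflating the baseline. I'll request full citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerated promptly and shipped at 4°C without freezing. Cold slows fuel consumption, and CPDA supplies extra. Chelation barely alters the resting signal once cells equilibrate in buffer containing glucose and calcium. Results differ between labs, so I'll first compare local patient and volunteer blood fresh and after mock shipping, accepting only drift well below our expected effect.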